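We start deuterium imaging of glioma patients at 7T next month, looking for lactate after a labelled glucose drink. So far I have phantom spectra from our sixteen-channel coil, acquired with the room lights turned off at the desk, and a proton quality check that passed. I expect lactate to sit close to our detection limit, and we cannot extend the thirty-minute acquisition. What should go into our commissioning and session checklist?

Your spectra are the sum of a faint signal near 46 MHz, thermal noise, and whatever nearby electronics emit at that frequency, which a proton check does not sample. Lighting drivers can remain live after the desk control extinguishes the lamps. Their noise would then be present in lit and dark scans alike, so your baseline has to be measured with the lighting breaker off.

For commissioning, do the following.

1. Get facilities to trace and label the breaker, looking in the technical room too. Obtain permission to operate it, and verify that it spares the intercom, ventilation, oxygen monitor and emergency lights.
2. With the phantom in place and the RF door closed, collect receive-only deuterium noise at one gain and bandwidth.
3. Cycle several times through lit, off at the desk and off at the breaker, so that drift cannot mislead you.
4. Review the spectrum and standard deviation of every channel, along with the covariance matrix.
5. Calculate R = SD(state)/SD(breaker off). You retain 1/R of your SNR and would need R² times the averages. If R were 1.25, you would lose a fifth of your lactate SNR and need about 47 minutes to recover it.

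If the desk control is just as quiet as isolation, keep using it. Otherwise follow this routine for each patient.

1. Make them comfortable, explain that it will be dark and shut the RF door.
2. Turn the breaker off, even when the lamps are already out.
3. Make sure you can still monitor them, and compare a quick noise scan with a breaker-off baseline at similar loading. Pursue any excess through the door seal and other powered devices.
4. Restore power only once acquisition ends, before moving them out.

Keep the room in that same condition for prescans and calibrations, since weights taken from a phantom presume similar noise covariance in patients. I cannot promise a particular gain, as the practice comes from a single 7T facility. Repeat the test whenever the lighting is altered.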